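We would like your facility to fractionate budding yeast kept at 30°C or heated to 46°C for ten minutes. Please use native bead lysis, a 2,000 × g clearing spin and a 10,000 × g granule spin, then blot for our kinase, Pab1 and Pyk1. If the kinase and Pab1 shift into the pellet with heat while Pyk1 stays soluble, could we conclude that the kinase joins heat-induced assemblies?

Unbroken cells are the usual worry with pellets, but they would bring Pyk1 down too. A subtler concern is that any extraction can shake off weakly attached components, making them seem never to have been there. That takes a fragile association. After mild heat, a protein can be missing from native pellets that contain Pab1, probably for this reason.

Your treatment is 46°C, which produces sturdy granules whose recruitment can be detected without fixation. So yes, that result would support a stable, heat-induced association with sedimenting material, though it wouldn't identify the type of granule. We will run the native protocol as requested, with both spins lasting ten minutes at 4°C, and report each protein's pellet-to-supernatant ratio against the 30°C control.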